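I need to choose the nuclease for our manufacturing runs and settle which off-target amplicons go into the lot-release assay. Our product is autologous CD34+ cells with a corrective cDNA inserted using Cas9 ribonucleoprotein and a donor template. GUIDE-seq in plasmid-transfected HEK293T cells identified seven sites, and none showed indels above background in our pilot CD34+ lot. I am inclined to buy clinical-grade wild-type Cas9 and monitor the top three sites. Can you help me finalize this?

Hold the purchase until you know which sites are edited in your product, because both decisions depend on that. Your seven negatives speak only for those loci. Despite its generally heavier off-target editing, a plasmid-transfected line can rank sites differently from CD34+ cells, and tag capture misses some infrequent breaks. You could end up releasing every lot on three silent amplicons while an edited site goes unmonitored.

1. **Broaden the candidates.** Use a genome-wide homology tool such as COSMID, with up to three mismatches in the 19 bases adjoining the PAM as your starting setting. Combine its output with all seven hits, retaining predictions that showed nothing in HEK293T cells. Plan for dozens of loci.
2. **Measure every candidate in the product.** This is the deciding experiment. Deep-sequence CD34+ cells edited with wild-type Cas9 at the manufacturing dose and delivery settings. Establish background locus by locus from matched unedited cells.
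3. **Verify low signals.** Edits may sit well below one percent, so determine your detection limit and repeat in independent donors, with patient material where available.
4. **Choose the enzyme.** If editing is confirmed, try high-fidelity Cas9 and resequence the affected loci. Prefer it if they fall to background while on-target indels, cDNA integration and viability are preserved. If the whole panel is negative, wild-type Cas9 is defensible on this measure.
5. **Choose the release amplicons.** Prioritize loci confirmed in CD34+ cells, whichever list supplied them, including those suppressed by switching enzyme.
6. **Document the basis.** Give the nomination methods, the number of loci examined with each enzyme and the detection limit.

Support for this precaution is narrow, and it gives no reliable miss rate or assurance that changing enzyme will work. Your donor runs must settle that for this guide. A detected indel is not necessarily harmful, and a combined panel remains incomplete. Large deletions and rearrangements need separate assays.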